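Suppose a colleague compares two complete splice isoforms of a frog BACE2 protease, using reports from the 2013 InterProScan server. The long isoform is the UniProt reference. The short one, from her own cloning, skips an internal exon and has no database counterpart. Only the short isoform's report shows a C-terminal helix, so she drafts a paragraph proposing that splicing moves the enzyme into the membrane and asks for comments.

The draft risks crediting splicing with a difference made by the software. Experience with BACE-family enzymes is that the server of that era left terminal helices off its reports for sequences exactly matching UniProt. Her reference isoform meets that condition and her new isoform does not, so two equally anchored proteins could give just this contrast. For now, the long form's anchoring is undetermined.

She should run both original sequences directly through TMHMM and SignalP. If she prefers to stay with InterProScan, she can instead submit a copy of the long form carrying a single conservative substitution, outside the terminal regions and hydrophobic stretches. One change is enough to bring back omitted predictions. She should note the edit and keep that copy out of her alignments.

The feature to compare is a helix downstream of the catalytic domain, as one at the N terminus may be a signal peptide. If the long form still lacks it, she can report a predicted difference in anchoring. If both forms have it, she should drop the proposed switch and describe both as predicted membrane proteins.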